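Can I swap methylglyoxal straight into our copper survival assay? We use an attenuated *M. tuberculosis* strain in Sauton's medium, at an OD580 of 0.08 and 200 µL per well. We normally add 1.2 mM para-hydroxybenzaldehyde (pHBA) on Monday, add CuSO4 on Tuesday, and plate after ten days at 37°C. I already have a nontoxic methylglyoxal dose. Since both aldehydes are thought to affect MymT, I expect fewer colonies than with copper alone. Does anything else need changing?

Add freshly diluted methylglyoxal on Tuesday with the copper, and keep pHBA on Monday. Methylglyoxal sensitizes on simultaneous addition, but after pretreatment you should expect more colonies than with copper alone. Don't move pHBA to Tuesday for convenience, because it then appears to protect. Sharing MymT as a likely target does not make their timing interchangeable. Early methylglyoxal might induce defenses, but that is unproven.

These schedules come from a virulent laboratory strain, and the protective effects lack supporting numbers. For your attenuated strain, also run the opposite timing for each compound until you have confirmed the pattern.

Set up all wells on Monday, including untreated, copper-only and aldehyde-only controls for each schedule. Use a copper series around 30 µM every time, since the partly lethal dose drifts, and plate from undiluted to about 10⁻⁶.

At each dose, compute I = log10(combination / aldehyde only) − log10(copper only / untreated), treating counts below detection as bounds. Call it sensitization if I is negative in independent repeats, and state when the aldehyde went in.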